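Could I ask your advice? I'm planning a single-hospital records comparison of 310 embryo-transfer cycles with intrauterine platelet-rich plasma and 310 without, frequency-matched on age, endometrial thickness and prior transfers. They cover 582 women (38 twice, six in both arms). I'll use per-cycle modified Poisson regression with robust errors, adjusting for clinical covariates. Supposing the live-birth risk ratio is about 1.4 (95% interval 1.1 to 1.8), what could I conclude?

The repeat cycles are worth sizing up first, since two cycles from one woman are not independent. Only 76 of your 620 cycles, about 12%, come in pairs. Even perfect correlation within pairs would inflate the variance by roughly 12% and the standard error by 6%, moving your lower limit from 1.10 to about 1.08. Realistic correlation would do less. Clustering the robust errors by woman is easy and appropriate, but it should not change your conclusion.

Treatment selection matters more. To explain the whole 1.4, an unmeasured factor would need risk ratios of roughly 2.1 with both treatment and live birth, beyond your matching and adjustment. About 1.4 with each would bring the lower limit to one. A modest imbalance in embryo quality or calendar period could thus weaken the finding, though erasing it would take a strong one. If plasma is offered mainly to poorer-prognosis patients, the bias would tend to hide benefit.

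You could conclude that, at your hospital, plasma treatment was associated with about 40% higher live birth per transfer among otherwise similar cycles, compatible with roughly 10 to 80% higher. For illustration, a 25% baseline would become about 35%. That supports a possible benefit and a randomized trial, though it does not establish causation.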